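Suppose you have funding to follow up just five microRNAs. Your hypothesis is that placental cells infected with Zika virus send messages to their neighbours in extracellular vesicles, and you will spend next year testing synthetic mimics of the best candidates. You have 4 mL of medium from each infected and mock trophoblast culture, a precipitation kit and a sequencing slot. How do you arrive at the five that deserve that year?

Heat the medium with RNase A already in it before you collect any vesicles, and rank your candidates from that material. Otherwise the kit brings down virions too, and any host RNA travelling with them could make your shortlist. Deleting Zika reads will neither identify that RNA nor return the depth you lost.

You need both treatments. Flavivirus particles fall apart at a temperature that vesicles can survive, but heat by itself leaves some viral RNA behind, and the enzyme by itself cannot enter an intact particle.

So take every sample, mock included, and clarify it at 5,000 × g for an hour at 4°C. Add RNase A to 1 U/mL, with no detergent. Hold it at 56°C for an hour. Spin out the denatured serum protein at 3,000 × g for 15 minutes at 4°C, and precipitate the supernatant with ExoQuick-TC as directed. Drain the pellet thoroughly and lyse it straight into a strong denaturant, so leftover enzyme cannot destroy the cargo.

Now, support for this is limited to West Nile virus, so rehearse with spare Zika medium. Leave one aliquot untreated, heat another, and give a third heat and enzyme. Run plaque assays and viral RT-PCR on the pellets. You want the first positive in both and the third negative in both, and you keep your usual containment until inactivation is confirmed.

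Then make sure you still have vesicles. Look for intact particles of around 100 nm by electron microscopy, blot for CD9, CD63 and Hsp70, and stain with an RNA-selective dye. Selective cargo loss is possible, so compare several host RNAs in treated and untreated mock by RT-qPCR, remembering that digestion of external RNA also lowers signals.

Only then should you sequence and choose five well-detected microRNAs that change consistently across replicates.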